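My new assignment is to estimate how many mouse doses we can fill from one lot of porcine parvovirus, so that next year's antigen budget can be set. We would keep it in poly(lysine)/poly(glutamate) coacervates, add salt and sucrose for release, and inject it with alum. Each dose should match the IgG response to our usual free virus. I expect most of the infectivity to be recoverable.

I cannot simply divide recovered infectious units by our usual dose. Even unheated, this material raises less IgG than nominally equal free virus, so that arithmetic would overpromise, and I cannot assume a correction factor.

I need ELISA titers from mice given unheated coacervate material, free virus in buffer, or free virus in our release solution, with antigen and alum matched. That last group tells me whether to try changing the solution before touching the polypeptides. I will request this ahead of storage optimization and budget from a dose confirmed by its antibody response.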